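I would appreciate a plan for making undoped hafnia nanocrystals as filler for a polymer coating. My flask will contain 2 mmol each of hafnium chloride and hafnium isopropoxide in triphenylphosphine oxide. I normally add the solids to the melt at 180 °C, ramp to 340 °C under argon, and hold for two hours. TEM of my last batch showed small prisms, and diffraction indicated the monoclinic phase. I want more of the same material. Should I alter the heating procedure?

Keep your usual ramp, and repeat it with the same solvent and quantities. The timing of addition matters in trioctylphosphine oxide. There, slow heating gives monoclinic rods, apparently through nucleation during warm-up, whereas tipping the solids into solvent at 340–390 °C gives tetragonal dots.

Your solvent is triphenylphosphine oxide, which gives monoclinic prisms either way. Hot addition makes essentially no difference to their size or shape, so it would bring a sudden release of flammable, corrosive vapor for no benefit. The prisms you saw are the expected product.

Weigh the precursors in a glovebox, add them to the degassed melt at 180 °C under argon, and stir well, with the flask vented into the hood. Use your previous heating rate to reach 340 °C, hold for two hours, and follow your established workup. Before blending the powder into the polymer, compare its diffraction pattern with the earlier one and measure a few hundred particles by TEM. If phase and size agree, the batch is ready to use.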